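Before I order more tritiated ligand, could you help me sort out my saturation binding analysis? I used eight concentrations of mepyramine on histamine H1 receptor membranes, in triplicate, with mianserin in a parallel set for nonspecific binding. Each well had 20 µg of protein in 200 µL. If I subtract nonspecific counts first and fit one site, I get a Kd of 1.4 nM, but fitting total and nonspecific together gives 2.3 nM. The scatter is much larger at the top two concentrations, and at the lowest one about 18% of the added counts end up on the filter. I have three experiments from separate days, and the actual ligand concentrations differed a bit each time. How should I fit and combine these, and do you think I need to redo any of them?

Fit total and nonspecific binding together, using a model that accounts for ligand depletion. You probably don't need to redo anything. At 18% bound, free ligand is appreciably below what you added, which inflates Kd. The gap between your two estimates more likely comes from the noisy top points pulling on unweighted fits.

Fit each day separately with its measured concentrations, keeping the triplicates as individual points. The depletion model needs added counts, specific activity and your 0.2 mL volume, with counting efficiency handled consistently. Share a linear nonspecific term between the two sets, try 1/Y² weighting, and check that the residuals even out. Then average the three pKd values and report the geometric mean Kd with its 95% confidence interval. Average Bmax in fmol/mg.

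As a quick check, calculate free ligand as added minus total bound and refit with the ordinary model. The answers should be close.

I'd repeat an experiment only if its top concentration falls below about five times Kd, or its Kd remains poorly defined or more than about threefold from the others. In that case, span roughly 0.1 to 20 nM with the same 20 µg in 500 µL, bringing depletion below 10%. If ligand is short, 10 µg in 200 µL does nearly as well, provided the lowest point still gives a few hundred specific counts.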